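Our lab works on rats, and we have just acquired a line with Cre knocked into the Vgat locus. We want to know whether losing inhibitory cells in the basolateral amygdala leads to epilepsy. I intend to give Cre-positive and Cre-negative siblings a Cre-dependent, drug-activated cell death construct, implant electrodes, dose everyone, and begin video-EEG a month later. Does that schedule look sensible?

Start recording earlier, and make Cre-positive rats your main controls. An insertion at Vgat may itself weaken inhibition. In mice, Vgat-FlpO heterozygotes can have spontaneous seizures after viral and electrode surgery with no ablation, about as often as animals ablated weeks before. The evidence is slim and may not extend to rats, but your sibling comparison could not distinguish such a tendency from an effect of cell loss.

Assign positive siblings at random to construct plus drug, construct plus vehicle, or reporter plus drug, and operate on them identically. Describe negative siblings separately.

Give them a fortnight to heal, then record continuously for at least seven days before dosing, or longer if events are sparse. Keep recording during dosing and for at least a month, as your planned delay could miss the strongest effect.

Calculate each rat's weekly change from its baseline seizure rate, then take the ablated mean minus the control mean. Confirm that controls hold steady. Rats already seizing can show only aggravation. If well-monitored, unablated carriers never seize, the concern recedes for your line.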